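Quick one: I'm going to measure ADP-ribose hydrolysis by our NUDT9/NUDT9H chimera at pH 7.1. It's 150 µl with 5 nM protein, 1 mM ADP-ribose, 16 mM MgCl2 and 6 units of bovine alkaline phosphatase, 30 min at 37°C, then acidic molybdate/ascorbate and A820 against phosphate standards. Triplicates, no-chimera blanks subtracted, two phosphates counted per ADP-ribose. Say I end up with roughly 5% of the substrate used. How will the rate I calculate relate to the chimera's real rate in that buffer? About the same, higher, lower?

If my rate came out wrong despite clean blanks, I would first suspect incomplete phosphate release from AMP and ribose 5-phosphate, which neither blanks nor phosphate standards test. Five percent conversion is 7.5 nmol of ADP-ribose, giving 15 nmol of phosphate in 30 minutes, or 0.5 nmol per minute. Six units of phosphatase nominally handle 6,000 nmol per minute. Working at pH 7.1, with low substrate concentrations and phosphate building to 100 µM, will cut that considerably. But even a rough hundredfold loss leaves over a hundredfold excess, so little product should remain unconverted.

Could phosphate come from elsewhere? Intact ADP-ribose has no terminal phosphate for the phosphatase to remove. Contaminating nucleotides, side activities of the phosphatase and breakdown in the acidic reagent all appear in the no-chimera blank, which holds nearly the same amount of substrate. With 95% remaining, substrate depletion is also slight, and the phosphatase removes potentially inhibitory products.

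I expect the calculated rate to be about the same as the real rate in that buffer. Two phosphates per ADP-ribose is correct, giving about 1.7 µM per minute, or 5.6 turnovers per second per chimera.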